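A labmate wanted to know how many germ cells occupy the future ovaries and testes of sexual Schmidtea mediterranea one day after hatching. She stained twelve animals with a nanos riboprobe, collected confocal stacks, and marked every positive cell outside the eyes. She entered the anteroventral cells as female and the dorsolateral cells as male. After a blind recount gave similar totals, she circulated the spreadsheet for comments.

The male column can stand, but expect the female column to be inflated about 2.5-fold. Around 60% of anteroventral nanos cells at this stage have no piwi-1 and are probably somatic, and recounting simply includes them again. She should stain age-matched animals for both transcripts, verify that neighboring neoblasts show clear piwi-1, and count only nuclei ringed by both signals within one optical section. Switching to klf4l would miss almost half the female germ cells. Evidence for these proportions is sparse, so her own double stain should supply the final numbers.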